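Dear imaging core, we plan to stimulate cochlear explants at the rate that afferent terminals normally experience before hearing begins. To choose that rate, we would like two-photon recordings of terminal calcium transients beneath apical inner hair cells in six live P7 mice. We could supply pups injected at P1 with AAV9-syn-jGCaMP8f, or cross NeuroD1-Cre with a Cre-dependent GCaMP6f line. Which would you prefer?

Dear colleagues, you need an absolute frequency from objects that emit very little light. In any such recording, the fainter the object, the larger an event must be to register, and the tally falls although the biology is unchanged.

That is probably why injected pups show around a tenth of the transgenic frequency: their terminals appear to express too little sensor. A schedule based on them would badly understimulate your explants.

Please set up the cross. Although GCaMP6f is older, good expression is the priority for baseline measurements. We will record each field for five minutes or more and report transients, which are not individual spikes. Expect one or two pooled transients per minute per hair cell on average. Should the rate be several times lower, we will check its dependence on brightness and noise before you set the stimulator.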